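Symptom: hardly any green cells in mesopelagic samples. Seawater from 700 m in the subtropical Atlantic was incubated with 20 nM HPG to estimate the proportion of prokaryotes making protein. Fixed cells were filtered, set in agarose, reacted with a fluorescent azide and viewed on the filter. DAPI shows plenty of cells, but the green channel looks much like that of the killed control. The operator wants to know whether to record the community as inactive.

Such images arise when slow cells incorporate too little HPG to outshine their surroundings. Prior embedding about doubles that glow, and plain azide misses around half the detectable cells. Before recording inactivity, click unembedded spare wedges in fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness. Wash and dry, embedding afterwards if needed. Dry them cell-side down on slides coated with 3% gelatine and peel, lowering background roughly threefold. These factors are provisional, so check cell recovery and recount against identically treated killed controls.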